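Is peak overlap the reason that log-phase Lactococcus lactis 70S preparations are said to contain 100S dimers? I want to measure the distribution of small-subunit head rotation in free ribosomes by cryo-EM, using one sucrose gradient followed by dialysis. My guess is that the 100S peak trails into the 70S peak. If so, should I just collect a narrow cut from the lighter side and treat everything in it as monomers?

Overlap could be the reason, but that has not been shown. Another candidate involves long-form hibernation promoting factor (HPF), which is itself a dimer in solution. A ribosome carrying it might sediment at 70S and find a partner afterward. What is established is that dialyzed log-phase 70S fractions give abundant dimers on grids in at least one strain. You can take a narrow cut, but you cannot assume that it solves the problem.

This matters because the partners join through their 30S subunits, and HPF binds the subunit whose motion you are measuring. Dimer halves processed as free ribosomes could skew your angle distribution. I would proceed as follows.

1. Finish the dialysis, then freeze a screening grid, so that you examine the sample in the state you will image.
2. Count a few hundred ribosomes in areas with ample space between particles, where accidental contacts are less likely.
3. Score a dimer only when two ribosomes meet small subunit to small subunit. Extract with a box that holds both, and confirm the contact in 2D class averages.
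4. Divide the number of ribosomes in dimers by the total counted. This tells you what is on the grid, which need not match the tube.
5. If dimers are rare, exclude them, measure head rotation relative to the 30S body, and give the background with your results.
6. If they are common, stop treating the preparation as a monomer sample. The first substitute to try is a strain lacking HPF or its C-terminal domain, with the angles reported as belonging to that mutant.

A dimer-rich batch may still be useful if you also want a 100S structure. Classify its pairs alongside stationary-phase dimers, and combine them if the classes draw on both sources.

For your rotation measurement, book the screening session first, and commit to full collection only on a batch with few dimers.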